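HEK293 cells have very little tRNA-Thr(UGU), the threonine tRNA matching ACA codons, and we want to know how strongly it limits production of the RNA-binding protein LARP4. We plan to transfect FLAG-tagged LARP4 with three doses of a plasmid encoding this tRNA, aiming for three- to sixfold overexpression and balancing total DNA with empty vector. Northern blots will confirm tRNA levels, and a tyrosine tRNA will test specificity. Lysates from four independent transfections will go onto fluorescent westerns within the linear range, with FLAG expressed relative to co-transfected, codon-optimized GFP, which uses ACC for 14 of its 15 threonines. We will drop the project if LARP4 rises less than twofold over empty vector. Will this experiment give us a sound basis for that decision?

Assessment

A three- to sixfold increase in a scarce tRNA should be enough to relieve a strong limitation. Northern blots do not necessarily show charging, but they do establish that mature tRNA accumulates, and raising a minor species adds little to the total load on threonyl-tRNA synthetase. Measurement noise also seems manageable. With 20 percent variation between transfections, four replicates give about 14 percent uncertainty on a fold change, enough to distinguish doubling from no effect.

The decision rests on a ratio, though, so I need GFP to be indifferent to the added tRNA. At first it seems to be, since ACC is normally read by the threonine tRNA with inosine at the wobble position. But threonine occupies a four-codon box, where a wobble uridine can read beyond its usual partners, especially when unmodified. Overexpression could outrun the modifying enzymes and produce just such molecules. The added tRNA could also take over ACA and ACU codons from the inosine tRNA, freeing it for ACC. Either route could help a heavily expressed GFP that depends on ACC for 14 of its 15 threonines.

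Would that be large enough to matter? If LARP4 rose 2.7-fold and GFP rose 1.5-fold, the ratio would be 1.8, and a real effect would be abandoned. Replication would simply reproduce that bias. The tyrosine tRNA would not expose it, because the effect is specific to threonine decoding, and a brighter GFP band would look like better transfection. I cannot say that GFP will rise, but its codon usage does not guarantee that it stays flat.

I am therefore fairly sure the GFP ratio alone is an unsafe basis for dropping the project. I would run the experiment with one change, quantifying FLAG and GFP separately against total protein and correcting for delivery with a co-transfected, untranslated RNA marker on the planned northerns. Apply the twofold rule to that LARP4 value, so that any response of GFP cannot divide away the effect being sought.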